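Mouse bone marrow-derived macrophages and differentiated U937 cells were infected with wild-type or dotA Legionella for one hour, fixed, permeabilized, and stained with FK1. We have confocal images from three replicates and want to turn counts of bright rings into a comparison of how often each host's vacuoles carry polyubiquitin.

A hasty count could mistake poor visibility for poor recruitment. FK1 binds polyubiquitin on the vacuole and in the cytosol. Call the rim mean R, the adjacent cytosol mean B, and the cytosol standard deviation s. A ring shows only when its excess intensity outweighs the surrounding variation, so a useful, though unvalidated, measure is:

contrast = (R − B) / s

Raising B or s lowers contrast at the same rim intensity. Replication simply repeats that bias.

It follows that each host needs a known positive and negative, imaged at identical, unsaturated settings. If wild type clearly separates from dotA, score intact cells. This usually works in both hosts, with roughly 55–80% of wild-type vacuoles positive.

If bright cytosol hides the wild-type rings, remove the cytosol. Gently break both cell types, pellet the nuclei, and spin the postnuclear supernatant onto coverslips before fixing and staining. A gap that then closes was probably masking.

The formula shows only that masking is possible. Labs disagree about it in U937, and it is unconfirmed in Drosophila Kc167, so check your own controls.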